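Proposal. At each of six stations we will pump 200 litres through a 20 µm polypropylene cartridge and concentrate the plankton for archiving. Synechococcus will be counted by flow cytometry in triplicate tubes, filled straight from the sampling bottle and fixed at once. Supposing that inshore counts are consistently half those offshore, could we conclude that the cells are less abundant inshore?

Review. A cleanup step beside an abundance claim made me pause, since whatever is discarded can take some of the target with it. Cell migration assays, for example, undercount when cells cross a membrane and drop into a well that nobody examines. Cartridges like yours can lose 35–45% of 1 µm cells, probably among their fibres.

But that can bias a count only if the counted water has passed through the cartridge. Yours comes directly from the bottle, so nothing has been filtered out of it. Count the tubes as proposed, apply no recovery correction, and report a consistent difference as lower inshore abundance at the time of sampling.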